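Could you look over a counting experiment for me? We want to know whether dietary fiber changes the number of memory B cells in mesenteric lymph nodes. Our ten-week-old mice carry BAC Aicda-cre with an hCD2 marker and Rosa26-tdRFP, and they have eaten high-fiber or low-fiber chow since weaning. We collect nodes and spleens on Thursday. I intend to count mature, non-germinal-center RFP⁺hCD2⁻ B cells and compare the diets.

That count could largely track naive cells. Cre can fire while B cells are developing, and those cells later circulate through nodes with RFP permanently on. They lose CD93 as they mature, so a maturity gate lets them through.

Use each animal's spleen to measure the labeled fraction of transitional T2 cells, b. Divide it by f, the labeled fraction of mature non-germinal-center cells in its nodes. If labeling is stable and survival is equal, b/f approximates the share of your count that development explains. Do this on both diets. Cre-negative mice cannot supply this baseline.

Then demand a second sign of memory. Among live, single CD3⁻CD19⁺B220⁺CD138⁻ cells, gate CD93⁻CD43⁻CD38⁺GL7⁻RFP⁺hCD2⁻ events. Count the IgM⁻IgD⁻ cells, preferably confirmed by IgA or IgG staining. Separately count IgM⁺ cells bearing CD73, CD80 or PD-L2, leaving out any with a marginal zone phenotype. Compare the diets on these numbers, and state that memory lacking the markers goes uncounted.

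Laboratories differ on how much early labeling they see, so let your own T2 measurements establish its importance here.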